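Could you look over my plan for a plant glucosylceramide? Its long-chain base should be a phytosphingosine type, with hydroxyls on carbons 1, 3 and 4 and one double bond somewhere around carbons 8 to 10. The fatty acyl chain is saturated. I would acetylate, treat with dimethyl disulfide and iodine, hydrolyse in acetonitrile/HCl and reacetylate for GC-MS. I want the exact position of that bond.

Your plan is sound. I would add a hydrogenated portion if an acetate or hydroxyl sat on the carbon next to the alkene, since such chains can end up as thioethers that reveal only a three-carbon allylic unit. In your base, several methylene groups separate the bond from the nearest oxygen. An isolated bond like that forms the normal bis(methylthio) adduct, which survives acetonitrile/HCl.

Run the sequence as written, find the two fragments from cleavage between the sulfur-bearing carbons, and assign the double bond directly from them.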